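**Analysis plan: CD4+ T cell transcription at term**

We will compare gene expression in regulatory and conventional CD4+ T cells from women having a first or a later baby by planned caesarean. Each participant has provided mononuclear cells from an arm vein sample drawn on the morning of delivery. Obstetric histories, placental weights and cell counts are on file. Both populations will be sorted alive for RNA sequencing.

Gating would need adapting for decidua, where some Tregs carry CD127 and PD-1-high FOXP3-negative cells are probably conventional effectors. That tissue calls for CD25-high CD26-low Tregs and a broad CD25-low/intermediate comparator, checked locally because reports are mixed.

Our cells come from peripheral blood, where CD127 separates the lineages well. We will therefore use the standard gates within live CD4+ T cells, sorting Tregs as CD25-high CD127-low and conventional cells as CD25-low CD127-positive. We will confirm their identity by staining a portion of each fraction for FOXP3 and Helios.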